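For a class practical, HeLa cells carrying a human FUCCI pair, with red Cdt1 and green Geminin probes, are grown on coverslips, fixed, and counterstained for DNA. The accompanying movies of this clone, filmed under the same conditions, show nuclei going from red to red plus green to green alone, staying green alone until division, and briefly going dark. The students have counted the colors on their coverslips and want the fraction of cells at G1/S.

**When would it be wrong to call every two-color nucleus G1/S?**

It would be wrong if the Cdt1 probe returned while the Geminin probe was still present before division. Axolotl FUCCI can behave this way, giving one overlap at G1/S and another at G2/M through mitosis. Color in a fixed sample then cannot distinguish the two. Separating them takes an EdU pulse long enough to span G2 and mitosis, which labels the G2/M cells and leaves the G1/S cells unlabeled.

**Does that concern apply to these coverslips?**

It does not. The movies follow the same clone through a whole cycle under the same conditions, and nuclei remain green alone right up to division. The colors overlap only once, as red gives way to green. There is no late group of double positives to remove, so ordinary scoring is correct and no EdU experiment is needed. Findings on the second overlap are mixed across laboratories, which is why you should check the color order in your own cells. Here the movies already supply that check.

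**How should the students get their answer?**

1. They should identify mitoses by condensed chromatin and tally them separately.
2. They should score the remaining red-only nuclei as G0/G1, green-only nuclei as S/G2, and two-color nuclei as G1/S.
3. They should record dark nuclei separately. A few are expected just after division, but a large number would call for a look at silencing or signal loss during fixation.
4. They should divide the two-color count by the total number of nuclei, stating that the total includes mitotic and dark ones.

That quotient is the G1/S fraction. It describes the culture at the moment of fixation and does not by itself establish how quickly the cells divide or whether they are synchronized.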